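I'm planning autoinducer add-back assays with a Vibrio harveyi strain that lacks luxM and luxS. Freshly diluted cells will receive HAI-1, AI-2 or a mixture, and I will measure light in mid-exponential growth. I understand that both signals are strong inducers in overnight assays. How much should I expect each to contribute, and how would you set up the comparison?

Light in these assays reflects three receptors feeding one phosphorelay. Any receptor lacking its signal keeps adding phosphate, which holds LuxR down, so each signal need not earn a sizeable share of the output. Your strain also makes its own CAI-1, chiefly around stationary phase. An overnight well labelled HAI-1 may therefore contain two signals, whereas yours will effectively contain one.

Base your forecast on the strain with the matching blend. A luxS cqsA mutant makes only HAI-1 and is dark, so expect HAI-1 to fall roughly a thousandfold below equimolar AI-2.

Cross D-HAI-1 with AI-2 at zero and about 0.1–25 µM. Watch the wells with 0.1–0.25 µM AI-2, where HAI-1 can roughly double the light. Calculate R as blank-corrected light over optical density, and call a mixture more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

Findings across labs are mixed, and the CAI-1 explanation is unproven. Test it with early and late readings, and with a triple synthase mutant grown with and without a CAI-1 source.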